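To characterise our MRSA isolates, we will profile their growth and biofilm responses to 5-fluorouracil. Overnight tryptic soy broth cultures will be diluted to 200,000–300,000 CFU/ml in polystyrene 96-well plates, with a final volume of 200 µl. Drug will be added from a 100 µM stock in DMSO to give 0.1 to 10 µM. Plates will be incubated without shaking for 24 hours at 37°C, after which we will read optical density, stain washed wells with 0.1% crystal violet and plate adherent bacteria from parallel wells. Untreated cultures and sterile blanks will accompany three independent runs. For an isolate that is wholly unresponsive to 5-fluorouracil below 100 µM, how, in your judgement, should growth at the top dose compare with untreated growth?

The outcome depends on how much solvent accompanies the drug. Reaching 10 µM from a 100 µM stock is a tenfold dilution, so each top-dose well receives 20 µl of DMSO in 200 µl, or 10% by volume. Staphylococcus aureus generally tolerates about 1% well, but 10% is enough to slow growth substantially and can alter biofilm formation. The untreated cultures contain no DMSO, and the sterile blanks only correct for background, so neither would expose this effect. Because solvent rises with dose, from 0.1% to 10%, it could also produce a convincing dose-response curve.

Prepare a 10 mM stock instead, hold DMSO at 0.1% in every well, and include a matched vehicle control. Growth of an unresponsive isolate should then equal that of the control.

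As the protocol stands, expect the top dose to give clearly less growth than the untreated culture, by an amount that varies with the isolate. The inhibition would come from DMSO and could be mistaken for sensitivity to 5-fluorouracil.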